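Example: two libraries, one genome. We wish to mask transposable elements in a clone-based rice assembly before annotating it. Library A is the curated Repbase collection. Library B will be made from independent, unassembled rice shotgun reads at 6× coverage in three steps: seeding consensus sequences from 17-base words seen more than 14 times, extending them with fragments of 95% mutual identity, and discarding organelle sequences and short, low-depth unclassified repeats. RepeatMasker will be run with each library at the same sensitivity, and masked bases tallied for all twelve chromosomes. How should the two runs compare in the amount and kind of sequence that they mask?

At 6× coverage, a single-copy word appears about six times, so exceeding 14 generally takes three or more copies. Library B will therefore capture abundant, well-conserved families whether or not anyone has described them. Repbase contains only what has been curated, but that includes some rare or ancient elements that B will miss.

Duplicated genes could also pass the threshold. To distort the comparison, though, they would have to contribute many megabases, since transposable elements occupy roughly a third or more of this 390 Mb genome. Most rice paralogues are too few or too diverged to supply frequent exact words and groups of 95% identity, and the final filter removes many marginal cases. A few highly repeated gene families will survive, adding little to the total.

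The two runs should thus overlap extensively on all twelve chromosomes, with LTR retrotransposons contributing the most bases. Library B will probably mask somewhat more, chiefly uncatalogued elements and variants, while a smaller set of rare or degenerate elements will be masked only by Repbase.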